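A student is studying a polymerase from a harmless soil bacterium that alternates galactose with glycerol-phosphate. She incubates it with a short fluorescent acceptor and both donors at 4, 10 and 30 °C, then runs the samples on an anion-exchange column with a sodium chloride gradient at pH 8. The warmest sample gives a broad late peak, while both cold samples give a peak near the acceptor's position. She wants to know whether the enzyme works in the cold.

**1. The usual approach treats later peaks as the measure of activity. Why does that fail here?**

It assumes that extra charge always means longer retention. On a short acceptor, the delay caused by glycerol-phosphate can be offset by galactose, which brings elution forward. Products with five or more complete repeats may therefore nearly co-elute with the substrate. Her cold samples could contain either untouched acceptor or short chains, and flattening the gradient may not distinguish them.

**2. How should she test for extension?**

She should use high-percentage PAGE. To verify that it separates short products from acceptor, she first makes standards by alternating single transfers, using mutants with one working transferase domain and filtering out the enzyme between steps.

She then starts with 25–50 nM enzyme, 50–250 µM acceptor and 5 mM of each donor, adjusting these with a time course at 30 °C. Each temperature needs no-enzyme, no-acceptor and single-donor controls, with the warm reaction as the positive control. She mixes quenched samples 1:1 with 2 M sucrose and loads a 25% gel that includes unreacted acceptor. She photographs the fluorescence before staining with Alcian blue and silver, which may miss tiny chains. An acceptor-dependent ladder or smear unlike the acceptor and single-transfer bands demonstrates extension.

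**3. What can the column still tell her?**

If she supplies only the donor that the acceptor's end requires, an earlier peak reveals galactose transfer, or a later peak reveals glycerol-phosphate transfer. Either proves just one step. She can also incubate overnight in the cold with a hundredfold donor excess and seek late polymer. The overlap is known from a single polymerase family on one column type, so injecting her standards will show which lengths her own system hides.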